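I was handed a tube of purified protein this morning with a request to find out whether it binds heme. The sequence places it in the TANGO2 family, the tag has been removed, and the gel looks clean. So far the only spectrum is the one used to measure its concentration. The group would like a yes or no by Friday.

A trustworthy no will take me a full day. If I simply add hemin and read it before coffee, I could miss a Soret peak that needs more than four hours to show. The iron in hemin is ferric, and with DTT present the signal may arrive earlier and end up taller. That expectation rests largely on a single bacterial relative, so I will try both ways.

I need paired mixtures of 10 µM protein and 10 µM hemin, one plain and one with 5 mM freshly made DTT. Each gets companion tubes of protein alone and hemin alone, aged equally, or I might mistake DTT's own effect on heme for binding. I will wrap them in foil, hold them at 20 °C, and collect spectra at zero, thirty minutes and each hour until hour six.

Once I have blanked everything and subtracted the companions, I will plot absorbance near 412 nm against time. Any plateau sets the incubation for the next day's titration. Before answering yes, I also want an identically treated nonbinding protein to stay flat.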